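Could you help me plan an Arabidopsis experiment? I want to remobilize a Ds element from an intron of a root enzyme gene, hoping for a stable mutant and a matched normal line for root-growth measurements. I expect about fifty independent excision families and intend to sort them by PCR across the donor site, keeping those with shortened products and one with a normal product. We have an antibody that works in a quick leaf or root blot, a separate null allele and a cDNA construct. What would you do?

Keep your PCR, and add a protein check before throwing out any seed. An amplicon tells you only about the DNA between its primers. In Drosophila, Minos lines can lack detectable protein after complete excision with no coding change. Whether Ds does this at your locus is unknown, but if it did, sorting by size could lose a mutant or give you a defective reference.

1. Collect families with lost or altered marker expression, if your element carries a marker. Confirm departure from the donor site by PCR, and obtain homozygotes that have segregated away from the transposase.

2. Check that your antibody's band is absent from plants that lack the gene product.

3. Blot the intended reference first, with equal loading and with wild type and the null on the same membrane. Since your assay is quick, go on to all fifty families. This isn't proven to be a better screen than PCR and may yield no extra alleles, but testing only a few could miss a rare one.

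4. Repeat any low reading, then cross that family to your independent null, and to a deletion of the locus if one is available. Score protein and root growth in the offspring. If the family complements, look for a background mutation or a blotting problem.

5. Retain any family that fails to complement, and test whether the cDNA rescues it. This ties the defect to the gene, although it won't show which DNA change is responsible. An empty lane cannot separate complete loss from a severe reduction.

6. Sequence across the whole gene, including introns, in the mutant, wild type and a normally growing excision family. Look for rearrangements and for changes in conserved noncoding DNA, treating any you find as candidate causes.

Keep every genetically confirmed mutant, even one with an innocent-looking sequence, and measure it against an excision family whose sequence, protein and roots are normal.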